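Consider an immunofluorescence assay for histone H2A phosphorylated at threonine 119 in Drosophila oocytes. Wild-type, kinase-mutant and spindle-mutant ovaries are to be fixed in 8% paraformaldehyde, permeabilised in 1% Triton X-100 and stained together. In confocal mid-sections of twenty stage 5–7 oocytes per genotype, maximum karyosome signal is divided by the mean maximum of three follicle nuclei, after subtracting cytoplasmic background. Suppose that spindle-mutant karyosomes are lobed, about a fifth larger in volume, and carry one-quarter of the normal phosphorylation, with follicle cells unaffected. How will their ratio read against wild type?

Since the readout is peak intensity, I need to think about how concentrated the phosphorylated histone is as well as how much there is. Could a looser, lobed karyosome look dim simply because its signal is spread out? Spreading the same amount through 1.2 times the volume would lower intensity to about 83% of normal. Mimicking a fourfold loss would take roughly four times the volume, or lobes thin enough to be badly blurred. Lobes of around a micrometre should be reasonably well resolved by confocal imaging, so I expect shape to contribute only modestly.

I also wonder about using the maximum, because noise inflates the brightest pixel proportionally more in a weak signal. That could nudge the mutant value upwards, but it would erase the difference only if wild-type staining were itself barely above background. The follicle nuclei are unaffected and stained alongside, so the denominator should be steady.

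I expect the spindle-mutant ratio to be clearly reduced, to roughly 20–25% of wild type, since one-quarter divided by 1.2 is about 0.21. That drop will mainly reflect real loss of phosphorylation, with only a small contribution from the enlarged karyosome.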